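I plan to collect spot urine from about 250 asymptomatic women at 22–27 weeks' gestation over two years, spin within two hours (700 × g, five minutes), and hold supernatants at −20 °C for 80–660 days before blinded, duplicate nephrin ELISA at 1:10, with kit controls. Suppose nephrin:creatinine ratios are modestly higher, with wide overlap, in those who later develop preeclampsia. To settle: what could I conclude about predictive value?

Storage time varies about eightfold, and urinary proteins can lose immunoreactivity at −20 °C while creatinine stays fairly stable. Older samples could therefore give lower ratios, which kit controls would not reveal. To create the difference, though, samples from future cases would have to be systematically fresher. Collection precedes diagnosis, handling is identical, and cases should be scattered through recruitment. Any decay should affect both groups, adding scatter and perhaps blunting the contrast, so it is an unlikely explanation for higher ratios in cases.

The conclusion would be that mid-pregnancy nephrin:creatinine may be associated with later preeclampsia but, as measured here, predicts poorly for an individual woman. With wide overlap, a cut-off that catches most cases will also flag many unaffected women.

At an incidence of roughly 3–5%, expect about 8–13 cases. For illustration, 70% sensitivity and 60% specificity would give a positive predictive value of only about 5–8%. Report the ROC area, sensitivity and specificity with confidence intervals, which will be wide. The result could justify a larger validation study, but would not support stand-alone screening.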